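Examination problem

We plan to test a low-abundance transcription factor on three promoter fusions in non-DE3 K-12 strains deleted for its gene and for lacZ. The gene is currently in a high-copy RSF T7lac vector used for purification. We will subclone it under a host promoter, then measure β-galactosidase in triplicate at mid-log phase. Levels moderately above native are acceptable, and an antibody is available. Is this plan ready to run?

Worked answer

A chromosomal copy masking the plasmid's contribution is the familiar concern, but the deletion removes it.

The weaker point is that a component has been judged useless because its normal means of expression is missing, although its coding sequence is whole. Losing most of an activity can leave enough for a process that needs little. A long-trusted null allele of the fly receptor Draper cuts transcription yet leaves some protein, which probably explains why neurons are still pruned mostly normally. A true coding null disrupts pruning consistently.

The purification vector in these strains resembles that old allele. It is present in many copies, and the factor is normally scarce. Counting its output as nil errs low, and may add a week of work for nothing.

The plan should therefore start with a pilot. A high-copy T7lac plasmid can make more than the native amount without T7 polymerase, and IPTG can adjust that amount. Host transcription is an untested explanation, and the evidence rests on one regulator. Transform the existing vector and sample 0, 3, 5, 10 and 15 µM IPTG. Harvest at OD600 0.6 and immunoblot against wild type, normalising to total protein. About 10 µM may suffice, but choose from the blot and run empty vector at that dose. Subclone if protein is missing or ignores IPTG.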